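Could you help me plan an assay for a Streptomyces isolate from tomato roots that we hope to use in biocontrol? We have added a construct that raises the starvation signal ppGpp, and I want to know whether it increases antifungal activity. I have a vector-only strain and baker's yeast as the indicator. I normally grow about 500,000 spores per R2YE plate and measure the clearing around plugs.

A clear zone forms when compounds made by the mycelium diffuse out of the plug, and Streptomyces often makes them as food runs short. Heavy seeding probably brings that shortage forward, so your control may really starve while your construct imitates starvation. By 10⁵ spores, chemically different strains can give indistinguishable zones.

Make your main comparison at about 10³ viable spores per plate. This advice comes from limited work on ATP drains, with inconsistent results across labs, so test it in your isolate by including 10⁴ and 10⁵.

Use 20 mL of R2YE per dish, leave out the supplementary phosphate, and incubate at 28 °C. Punch plugs with comparable coverage after two, three and four days. Keep the condition in which both strains grow consistently but the control hardly inhibits the yeast, and verify it with new cultures. Measure dry mass on parallel cellophane plates to separate growth from production. Should the zones still match, run mycelium and agar extracts on one LC-MS before concluding that the construct does nothing.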